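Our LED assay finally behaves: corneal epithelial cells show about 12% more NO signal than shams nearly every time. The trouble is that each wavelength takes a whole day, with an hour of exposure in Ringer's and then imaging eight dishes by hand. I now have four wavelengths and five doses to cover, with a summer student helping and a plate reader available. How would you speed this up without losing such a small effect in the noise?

Move to the plate reader, but first spend a day confirming that it reproduces your 12% at your best condition, since it collects background that imaging lets you exclude.

1. Grow confluent cells in black, clear-bottom 96-well plates and read from below. Keep the Ringer's and loading protocol unchanged, and include blanks and an NO donor.
2. Read before and after exposure, normalizing each well to its own baseline.
3. Use one plate per wavelength, with five doses and shams at six to eight wells each. With 8% scatter, eight wells per group gives a standard error of about 4% on the difference, so plan on three or four independent days.
4. Set doses with neutral density film to keep the hour constant, or uncover wells in stages so all finish together. Measure irradiance at the wells, check temperature, and rotate dose positions between runs.
5. Stagger plates by about 75 minutes, or less with separate lamps, so all four wavelengths fit in a day. Vary their order and include your established condition daily.

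Have the student seed and load while you expose and read, keeping those roles fixed so operator differences don't masquerade as effects.

If the reader loses the effect, use automated imaging of the same plates. Failing that, screen two doses per wavelength in dishes and fill in the curve only for the best.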